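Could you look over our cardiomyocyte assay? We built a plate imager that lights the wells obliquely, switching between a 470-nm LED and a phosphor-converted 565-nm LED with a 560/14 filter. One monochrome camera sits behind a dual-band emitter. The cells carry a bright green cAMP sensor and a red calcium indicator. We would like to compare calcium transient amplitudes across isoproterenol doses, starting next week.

Fit a 450-nm longpass to the 565-nm source before running the doses. Such LEDs also give off light around 425 nm, which a 560/14 can let through. This excites your cAMP sensor, whose fluorescence crosses the dual-band emitter, raises the red baseline and shrinks the apparent calcium ΔF/F. Subtracting red from green would not fix that.

The amount has to be measured locally. Image cAMP-sensor-only wells under the 565-nm LED, both with the longpass and without. Dimming beyond normal transmission loss confirms leakage, in which case you should rerun any earlier plates.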